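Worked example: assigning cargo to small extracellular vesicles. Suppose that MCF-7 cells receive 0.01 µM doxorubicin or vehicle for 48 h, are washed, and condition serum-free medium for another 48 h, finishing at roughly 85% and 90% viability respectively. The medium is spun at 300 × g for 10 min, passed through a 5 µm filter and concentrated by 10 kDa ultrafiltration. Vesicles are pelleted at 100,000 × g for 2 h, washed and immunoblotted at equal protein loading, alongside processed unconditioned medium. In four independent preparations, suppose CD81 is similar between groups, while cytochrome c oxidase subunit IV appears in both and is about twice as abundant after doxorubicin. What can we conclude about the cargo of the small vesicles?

We cannot conclude that the small vesicles carry cytochrome c oxidase subunit IV (COX IV), or that doxorubicin increases its packaging. We can say only that the pellet from treated cultures contains about twice as much COX IV per microgram of protein.

The reason is what else reaches that pellet. A 300 × g spin removes whole cells, but a 5 µm filter passes mitochondria, which are roughly 0.5 to 1 µm wide, along with large vesicles and many apoptotic bodies. Ultrafiltration retains all of these, and they sediment at 100,000 × g. Washing simply pellets them again.

COX IV is an abundant inner mitochondrial membrane protein, so a little debris could supply the whole band. There is also a ready source: about 10% of control cells and 15% of treated cells are dead, a difference in the same direction and of roughly the same size as the signal. Similar CD81 does not tell us which particles hold the COX IV, and unconditioned medium contains no cell debris. Four preparations would reproduce the same carryover four times.

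To assign the cargo, add spins at about 2,000 × g and 10,000 × g before concentrating, blot those pellets too, and separate the remaining material on a density gradient. COX IV that tracks with CD81, is recovered by CD81 immunocapture and resists protease unless detergent is added would support its presence inside small vesicles.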